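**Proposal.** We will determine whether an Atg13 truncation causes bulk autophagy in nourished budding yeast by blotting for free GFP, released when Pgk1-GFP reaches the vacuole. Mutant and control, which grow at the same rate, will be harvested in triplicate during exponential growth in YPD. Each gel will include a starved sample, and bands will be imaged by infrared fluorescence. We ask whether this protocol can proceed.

**Review.** The readout is a product that must build up while something else works to reduce it. If that opposing process is quick, real activity leaves scarcely a trace. At repaired DNA breaks, for instance, a chemical mark on incoming histones can fail to rise, probably because enzymes remove it so promptly.

Here the opposing process is growth, which spreads free GFP through new cell mass. A faint band could thus be mistaken for absent autophagy. Equal growth rates would not make it easier to detect, and the starved lane comes from cells that have nearly stopped dividing.

With the enzymatic reporter Pho8Δ60, an active mutant can appear wild type in YPD, probably from dilution, yet stand out after arrest. Whether GFP release suffers likewise needs testing. Please treat half of each culture with 200 mM hydroxyurea, and blot at four and eight hours. This halts division while sparing TORC1, whereas rapamycin would itself induce autophagy. If activity is being masked, free GFP should accumulate in the arrested mutant while the arrested control stays at baseline.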